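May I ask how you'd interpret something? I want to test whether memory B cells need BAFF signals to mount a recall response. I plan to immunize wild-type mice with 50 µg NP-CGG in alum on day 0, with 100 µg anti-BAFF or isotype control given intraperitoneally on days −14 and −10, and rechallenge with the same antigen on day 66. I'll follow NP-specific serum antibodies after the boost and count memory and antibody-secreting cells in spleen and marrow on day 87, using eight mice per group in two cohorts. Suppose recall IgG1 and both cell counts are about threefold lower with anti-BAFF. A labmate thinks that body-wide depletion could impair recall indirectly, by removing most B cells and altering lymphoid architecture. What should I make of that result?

At first glance, threefold lower recall suggests that memory cells need BAFF. But your labmate's concern matters, especially with this timing. Dosing on days −14 and −10 removes most mature naive B cells and shrinks follicles before priming, so fewer memory cells should form. By day 66, roughly eleven weeks after dosing, the antibody should have largely cleared, and recall probably happens with BAFF available. A smaller starting pool could explain all three readouts.

So the result shows that early depletion weakens later recall, without establishing that memory cells need BAFF. To test that, prime normally, then transfer equal numbers of memory cells, with or without inducible BAFF-receptor deletion, into intact hosts and boost.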